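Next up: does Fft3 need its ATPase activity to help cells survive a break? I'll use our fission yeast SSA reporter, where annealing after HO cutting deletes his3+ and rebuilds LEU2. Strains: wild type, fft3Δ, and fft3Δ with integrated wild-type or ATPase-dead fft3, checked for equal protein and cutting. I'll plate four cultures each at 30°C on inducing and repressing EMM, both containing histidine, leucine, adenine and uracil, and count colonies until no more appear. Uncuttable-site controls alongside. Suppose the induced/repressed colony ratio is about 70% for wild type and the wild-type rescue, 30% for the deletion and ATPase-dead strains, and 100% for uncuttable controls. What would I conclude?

A drop from 70% to 30% could simply mean that the mutants plate badly or dislike growing without thiamine. But each strain is divided by its own repressed count, and the uncuttable controls sit at 100%, so neither the inducing medium nor HO expression costs colonies without a site to cut. Slow recovery from checkpoint arrest could also masquerade as death, except that I'm counting until nothing new appears.

Could the markers bias what I recover? Repair turns the cells into histidine auxotrophs and leucine prototrophs, and a chromatin remodeller might affect how well the rebuilt LEU2 is expressed. That would matter on selective plates. Mine supply both amino acids under both conditions, so a survivor can grow whichever marker it ends up with. This also means I'm counting any cells that escape by end joining, which is appropriate when my question is about survival.

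Induction on plates takes time, so a cell may divide before cutting and have several chances to found a colony. My ratios therefore needn't equal the survival probability per break. Still, cutting is equal across strains, and extra chances would tend to soften a repair defect. I don't see a plausible way for that to manufacture this gap.

The remaining question is whether the dead allele fails for an incidental reason. Its protein level matches, and the integrated wild-type copy restores survival completely, which argues against both instability and a faulty rescue strategy. With the catalytic mutant falling to the deletion's level, there is no sign that the inactive protein provides partial help or does additional harm.

Assuming the four cultures agree reasonably well, I'd conclude with good confidence that Fft3 needs its ATPase activity to promote survival after this HO break. Losing that activity cuts colony survival by a little more than half, just as losing the protein does. The counts don't identify which repair step suffers, but they answer what I asked, and I'll run the experiment as planned.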